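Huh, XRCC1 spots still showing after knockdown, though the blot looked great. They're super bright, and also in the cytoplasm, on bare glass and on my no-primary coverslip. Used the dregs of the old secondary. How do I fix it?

Those spots are almost certainly aggregates of the old secondary. They appear without primary and on bare glass, so they aren't XRCC1, and the bottom of an old tube is where precipitated antibody collects. They give you no reason to doubt your blot.

Get a fresh vial or borrow one that's working well. Spin it at top speed in a microfuge for 10 minutes at 4°C and pipette from the top. Dilute it just before use, typically 1:500 to 1:1,000, in fresh blocking buffer passed through a 0.22 µm filter. Stain for 45 to 60 minutes in a dark, humid chamber, never letting the coverslips dry, then wash three times for five minutes in PBS with 0.1% Tween 20. If the old tube is all you have, spin the diluted antibody too or use a low protein binding filter, though the signal may be weaker.

Before using good samples, stain one no-primary coverslip with the new secondary. If it's clean, carry on. If specks remain, mount one with no antibodies at all. Spots there point to particles in the block, mounting medium or glass, so replace the solutions and wash the coverslips in ethanol. If that one is clean, try a different lot of secondary.

Then repeat control and knockdown side by side, setting exposure on the control nuclei and keeping it fixed. Real XRCC1 should be nuclear, fairly diffuse with some foci, and much weaker after knockdown. For a positive control, about 1 mM hydrogen peroxide for 10 minutes should give plenty of foci. If nuclear signal persists in most knockdown cells once the specks are gone, that's the time to question the primary.

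Aggregates rarely wash off, so I wouldn't count foci on the existing coverslips. They're still worth a quick look with the specks allowed to saturate, because autoscaling to bright debris may be hiding a perfectly good drop in nuclear staining.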